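An input can look unimportant when the system already has plenty. I met this today in reading about mice with a mildly overactive immune sensor. Their intestines can contain no more of its product, IL-18, than normal, probably because gut microbes induce it in every mouse. Germ-free housing can uncover the difference. Any comparison made over a generous background could be flattened like this.

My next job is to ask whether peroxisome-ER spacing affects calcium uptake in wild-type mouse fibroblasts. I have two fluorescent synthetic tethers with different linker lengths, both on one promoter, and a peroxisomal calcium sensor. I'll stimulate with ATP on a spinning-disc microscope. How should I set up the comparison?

I'd be adding bridges where bridges exist, so a weak addition and a strong one might read alike. My version of the microbes is the native tether ACBD5, and I could wrongly call the constructs equivalent. In HeLa cells, two tethers can both raise uptake while only one detectably rescues ACBD5 depletion. For fibroblasts, that's a suspicion to check.

So I'll test each tether and a non-bridging control with both control and ACBD5 siRNA, confirm depletion by blot, and ask whether depletion changes the difference between tethers.

The mice couldn't warn me that a linker can also alter targeting and where peroxisomes sit. Equal expression won't isolate spacing. I'll compare cells with similar peroxisomal tether signal and similar peroxisome distance from the nucleus.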